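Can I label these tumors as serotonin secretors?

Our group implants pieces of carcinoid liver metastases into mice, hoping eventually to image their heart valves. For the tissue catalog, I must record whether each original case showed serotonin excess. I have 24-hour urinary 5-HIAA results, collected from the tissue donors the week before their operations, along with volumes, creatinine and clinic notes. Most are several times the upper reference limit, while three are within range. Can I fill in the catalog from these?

**Top answer:** The urine came from the human donors, so you can read it in the ordinary clinical way. People convert most surplus serotonin to 5-HIAA, which remains the standard marker for them.

The result to be wary of is an unchanged 5-HIAA in urine from a tumor-bearing mouse. Those animals can have enlarged right heart valves with little rise in the metabolite, possibly because some serotonin is glucuronidated instead. None of your numbers depends on mouse metabolism, so proceed as follows.

1. Confirm that each collection covered a full day. Look for reported missed voids or daily creatinine that is implausibly low for the donor's size, since a short collection understates output.
2. Put the results in daily units. If you have concentrations, multiply mg/L by the liters collected. To convert mg to µmol, multiply by 5.23.
3. Read the notes for serotonin-rich foods, such as bananas and walnuts, and for 5-hydroxytryptophan supplements. These can raise the value without any tumor contribution.
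4. Note anything that could lower it, particularly somatostatin analogues, telotristat or poor kidney function.
5. Divide each result by the reporting laboratory's upper reference limit, and enter that multiple with the collection date.
6. Label clear, otherwise unexplained elevations as serotonin excess. Refer borderline or compromised results to the treating team.
7. Label the three normal cases as not elevated at the time of collection, and list any treatment. Some of these tumors simply secrete little serotonin.

You need no additional assay for the catalog. Just make clear that the entry describes the donor, since a graft may behave differently. When you eventually test the recipient mice, pilot both urinary serotonin and 5-HIAA, each normalized to creatinine, against shams. Experience with mice differs among laboratories, so that choice needs its own check.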